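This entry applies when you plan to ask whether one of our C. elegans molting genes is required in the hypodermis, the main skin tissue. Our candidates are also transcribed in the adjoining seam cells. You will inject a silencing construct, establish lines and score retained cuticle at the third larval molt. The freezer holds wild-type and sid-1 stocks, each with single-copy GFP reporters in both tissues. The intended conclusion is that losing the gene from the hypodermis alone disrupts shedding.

1. Thaw the wild-type reporter stock. Assuming that silencing must spread would commit you to a mutant background you might not need. In C. elegans, a hypodermal GFP hairpin strongly reduces hypodermal GFP while the multicopy seam marker scm::GFP shows no visible change.

2. Take the dpy-7syn1 promoter. Its two altered GATA sites make it hypodermis-only. Ordinary dpy-7 drives weak expression in dividing seam cells and therefore risks knockdown in the tissue you mean to preserve.

3. Assemble promoter, outron, a few hundred base pairs of target exon, srf-3a intron 5, the inverted exon fragment and the p10 3′UTR, in that order. The outron is a leader removed by trans-splicing, and the opposed fragments pair to form the silencing hairpin.

4. Target GFP first. Reports of spread conflict from lab to lab, so our own lines need testing. Our single-copy reporters are the preferred readout for a partial loss.

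5. Include a red co-marker. It lets you compare carriers with non-carrier siblings from the same plate. Image both tissues at the same stage and exposure, avoiding saturation because clipped pixels conceal dimming.

6. Replace any line whose hypodermis stays bright. Without silencing in the target, a bright seam tells you nothing.

7. If both tissues dim, repeat in the sid-1 stock, whose cells cannot import silencing RNA. If the seam brightens while the hypodermis stays silenced, transport is indicated, and you should work in that stock. If both remain dim, leakage is the suspect, so verify promoter expression or reduce the transgene dose.

8. When only the hypodermis dims, build the hairpin against your molting gene. Keep the promoter, dose and background that passed, since the test applies to those conditions.

9. Count that gene's seam transcripts by single-molecule fluorescence in situ hybridization, because it remains open whether endogenous genes are spared. If carriers match their stage-matched siblings, go on to score the molt.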